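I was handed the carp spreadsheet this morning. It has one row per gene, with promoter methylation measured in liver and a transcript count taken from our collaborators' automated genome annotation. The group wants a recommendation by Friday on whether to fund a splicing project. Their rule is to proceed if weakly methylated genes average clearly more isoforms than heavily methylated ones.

I could wrongly sink this project if the pipeline capped transcripts per gene, since that would usually trim the richer group most. So I'll tally the unfiltered annotation first and look for a sudden stop or a heap at the maximum. If I find one, that value means "this many or more". I'll report each group's share there and leave those genes out of both averages. Those averages won't recover the missing isoforms, so my recommendation must weigh the shares too. If the tail just tapers away, I'll keep everything.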